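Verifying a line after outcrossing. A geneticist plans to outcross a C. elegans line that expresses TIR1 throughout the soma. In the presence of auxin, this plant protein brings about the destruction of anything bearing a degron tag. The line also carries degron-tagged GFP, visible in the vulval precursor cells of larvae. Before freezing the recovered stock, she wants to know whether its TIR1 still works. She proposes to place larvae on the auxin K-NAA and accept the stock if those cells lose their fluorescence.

How many auxins an experiment needs depends on the conclusion to be drawn from it. Developmental outcomes can vary with the compound. In worm larvae with soma-wide TIR1, removing the nuclear receptor NHR-25 with 4 mM IAA halts most animals, whereas the same dose of K-NAA halts none. A phenotype that is missing, slight or confined to one stage should therefore be examined with both.

The geneticist, however, is asking only whether TIR1 is active, and disappearance of the reporter shows that directly. IAA and K-NAA clear degron-tagged GFP equally in the vulval precursor cells of such larvae. This holds regardless of why their developmental effects differ, so one auxin is sufficient.

The usual procedure has five steps.

1. Grow a synchronized population until the vulval precursor cells are easy to identify and their GFP is plainly visible.
2. Move half of the larvae to seeded plates containing K-NAA, for which 4 mM is a workable dose. Move the rest to seeded plain plates, so that both groups are handled alike.
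3. Leave them for at least two hours. Some TIR1 constructs need this long, and an earlier inspection could condemn a good stock.
4. Mount both groups and locate the cells by transmitted light, so that dark cells are as likely to be chosen as bright ones. Photograph them with identical illumination and exposure.
5. Subtract the background and compare the fluorescence of treated and untreated cells.

Bright cells on plain medium together with dark cells on K-NAA demonstrate auxin-dependent degradation. The stock record should give the compound, dose, exposure time and cells examined, so that later users know what was established.

Her proposal is sound as it stands. She should run it with K-NAA alone and freeze the line if the signal clears.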